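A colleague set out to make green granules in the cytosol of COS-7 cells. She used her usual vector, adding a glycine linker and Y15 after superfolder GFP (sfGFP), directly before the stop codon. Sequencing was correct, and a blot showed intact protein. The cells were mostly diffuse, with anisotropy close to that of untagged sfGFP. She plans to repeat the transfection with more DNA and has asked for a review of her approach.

The construct should change before the DNA dose does. Y15 can assemble weakly at the very C-terminus, even in an intact, well-expressed protein. Diffuse cells with nearly unchanged anisotropy fit that explanation, and extra DNA leaves the likely cause in place.

1. Reclone as start, Y15, short glycine linker, sfGFP, stop. If the tag has to come after the cargo, use start, sfGFP, linker, Y15, HA, stop. Keep HA even if no antibody detection is planned. Retain all fifteen tag residues, because shorter versions assemble less readily.

2. Run both layouts beside the original at matched expression. Support for the placement rule is narrow, its mechanism is unknown, and other tails may not replace HA.

3. Include untagged sfGFP, untransfected cells and a fusion with a central proline that breaks the tag's β-strand.

4. Subtract the untransfected signal from each polarization channel. Calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥) from the parallel and perpendicular intensities, using G to correct detector bias. Expect a working fusion to give about half the control value as energy passes between adjacent fluorophores.

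5. Read the images together with r. Diffuse cells with unchanged r call for another look at position and expression. Diffuse cells with low r suggest unresolved clusters.

6. Confirm assembly by spinning down lysates. A substantial share of the fusion should sediment, with controls staying mostly soluble.

7. Keep a cargo that associates with itself. Weak dimerization probably helps sfGFP form puncta, whereas a true monomer can assemble invisibly. For more robust granules, use tagged tetrameric Azami-Green.

8. Add a nuclear export signal, since tagged sfGFP granules are mostly nuclear, and recheck assembly in the finished construct.

The granules will be solid-like and show little recovery after photobleaching, so she should not use them as reversible reporters or models of liquid condensates.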